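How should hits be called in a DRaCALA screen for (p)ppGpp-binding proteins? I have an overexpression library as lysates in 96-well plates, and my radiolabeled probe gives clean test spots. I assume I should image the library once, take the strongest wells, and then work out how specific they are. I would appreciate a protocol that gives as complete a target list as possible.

**Best answer:** Screen every well both with and without unlabeled GTP. Host GTP-binding proteins capture pppGpp too, and overexpressed ones can widen a plate's spread. A selective binder can therefore miss the cutoff and never reach your specificity tests. At a shared site, GTP multiplies the probe's apparent Kd by 1 + [GTP]/Kd(GTP), so it should mainly weaken binding to proteins that hold GTP well.

1. Reserve lysate for two full passes before allowing for repeats.
2. Pilot empty vector, a known selective binder and a GTPase with and without 100 µM GTP. Background and GTPase signal should fall while the selective binder stays distinct. Otherwise, titrate GTP.
3. Mix 10 µL lysate with 10 µL of roughly 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with or without GTP. Incubate for 10 minutes at room temperature and spot about 2 µL on nitrocellulose.
4. Calculate fraction bound = (inner signal − inner area × outer-ring signal per area)/total signal.
5. Calculate Z = (fraction bound − plate mean)/plate standard deviation for each plate and condition, excluding added controls.
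6. Advance wells above 2.5 in either pass. Demanding both discards what each uniquely finds.
7. Treat hits that persist or appear with GTP as candidate selective binders. Those that vanish probably also bind GTP and may still be real targets. Inspect raw fractions, since a narrower spread alone raises Z.
8. Confirm with purified-protein binding curves and unlabeled competitors.

The typical gain is unknown, and the background explanation has not been tested separately. Counting confirmed hits unique to the GTP pass will show your own gain. Expect less from low-background lysates. Finally, 100 µM is only a working concentration, and surviving it does not prove selectivity at millimolar cellular GTP.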